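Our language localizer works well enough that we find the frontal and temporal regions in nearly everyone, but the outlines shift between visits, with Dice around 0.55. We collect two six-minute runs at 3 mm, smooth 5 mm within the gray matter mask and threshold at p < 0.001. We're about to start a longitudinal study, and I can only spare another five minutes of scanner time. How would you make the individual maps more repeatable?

I'd replace the fixed threshold with each person's top 10% of voxels within each of the Fedorenko lab's language parcels. At p < 0.001, outlines grow and shrink with alertness and motion, so a Dice of 0.55 is unsurprising. Then, in order:

1. Spend the five minutes on a third run with the same contrast and fresh stimuli. Going from 12 to 17 minutes should raise t values by about 20%.
2. Register all visits to one within-person anatomical template, using the same gray matter mask. Correct distortion and keep slice placement consistent, since small shifts cost overlap.
3. Try 4 to 6 mm smoothing on the cortical surface, because a gray matter mask still allows blurring across sulci. Heavier smoothing can raise Dice while erasing individual detail.
4. Model motion and censor volumes with framewise displacement above about 0.5 mm. Add a button press after each trial if people get drowsy.

Test the analysis changes on your existing repeat visits, checking that within-person overlap improves more than between-person overlap. If odd and even runs agree much better than single runs from different days, look at registration and alertness first.

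For the longitudinal outcome, measure response amplitude in regions defined from independent runs. Fixed-size regions can't show growth, so if extent matters, track it separately across several thresholds.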